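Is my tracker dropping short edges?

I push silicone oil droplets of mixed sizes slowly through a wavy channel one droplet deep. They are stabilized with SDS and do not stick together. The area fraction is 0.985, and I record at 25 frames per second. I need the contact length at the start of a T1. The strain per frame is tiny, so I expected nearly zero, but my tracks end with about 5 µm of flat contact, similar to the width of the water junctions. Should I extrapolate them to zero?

The telling detail is that your last flat length matches the junction width. Contacts in dense, confined emulsions can snap shut from about that size within a frame, so your tracker may well be right. This needs no adhesion, and a slow pump does not prevent it. Extrapolating would erase the length you want.

Check some outlines against the raw images, then align many events at the moment of exchange. Plot flat length, junction width and junction center separation against time. Your threshold is where gradual shortening gives way to rapid collapse. Film faster and change the flow rate too. A last length caused only by sampling should approach zero as strain per frame falls, whereas a true onset should persist.

Report the center separation as ℓ = α√((1−φ)/ρ), using droplets per area ρ and each movie's equatorial area fraction φ. Touching junctions give α ≈ 2.0, but yours could be around double. That expectation comes from a single system, with no established mechanism, so trust your own tracks.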